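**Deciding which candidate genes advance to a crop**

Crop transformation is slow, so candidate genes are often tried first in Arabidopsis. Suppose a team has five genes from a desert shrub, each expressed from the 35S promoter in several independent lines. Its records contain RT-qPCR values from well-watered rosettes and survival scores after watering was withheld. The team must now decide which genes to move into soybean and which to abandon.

A gene can fairly be rejected only if it was expressed during the test. Well-watered samples cannot establish this, because stress may reduce promoter activity or destabilise the RNA. A protective gene whose transcript fades during drought can score like an inactive one. The frequency of such losses is unknown, so each construct needs checking.

1. Grow all lines and wild type with and without watering. Collect at least three independent pools per condition, matching the assay's stage and severity while the tissue is still alive.
2. Using drought-stable references, calculate ΔCt = Ct(transgene) − mean Ct(references).
3. Calculate retention = 2^−(ΔCt drought − ΔCt watered), and compare departures from one with replicate variation.
4. Judge each gene by the lines with the lowest ΔCt under drought.

Advance genes whose well-expressed lines survive better. Those that stay strongly expressed without benefit can be set aside. Where expression falls across independent lines and survival is unimproved, record the result as inconclusive and investigate the construct. A fall in only one line calls for a different line.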